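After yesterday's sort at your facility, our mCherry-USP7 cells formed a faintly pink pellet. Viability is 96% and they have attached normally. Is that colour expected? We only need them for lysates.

Yes, a faintly pink pellet is normal for cells expressing plenty of mCherry. The protein absorbs green and yellow light strongly enough to be visible once cells are packed together, especially after sorting has enriched the bright ones. Residual phenol red from the medium can add a tint too. With 96% viability and normal attachment, you can carry on with your lysates.

1. Let the cells recover for another day or two, or until they are about 80% confluent. Freeze a couple of vials if this is a stable line, which could save you another sort.
2. Wash twice with cold PBS, then lyse on ice for 20 to 30 minutes in about 0.5 mL per 10 cm dish. RIPA suits western blots, while 0.5% NP-40 buffer is better for immunoprecipitation or activity assays.
3. Match the additives to your readout. Use protease inhibitors and 10 to 20 mM N-ethylmaleimide to preserve ubiquitin conjugates. For USP7 activity, omit N-ethylmaleimide and other cysteine protease inhibitors, and include 1 to 5 mM DTT.
4. Clear at about 16,000 g for 10 minutes at 4 °C and store aliquots at -80 °C.

On a blot, expect the full-length fusion near 155 to 160 kDa, above endogenous USP7 at roughly 130 kDa.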